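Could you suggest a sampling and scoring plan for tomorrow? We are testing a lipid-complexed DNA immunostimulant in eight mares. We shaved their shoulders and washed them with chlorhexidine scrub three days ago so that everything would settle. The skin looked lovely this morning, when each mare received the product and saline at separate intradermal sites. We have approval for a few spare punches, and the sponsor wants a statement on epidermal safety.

Spend those spare punches on prepared but uninjected skin and on untouched skin from each mare. Four days does not guarantee healing after a shave and scrub, however good the shoulders look. Your saline sites may well show small ulcers and mixed, mainly lymphocytic inflammation around vessels.

1. Use the same local anaesthetic procedure everywhere.
2. Have a blinded reader grade epidermis, papillary dermis and reticular dermis individually.
3. Add calprotectin staining, since routine grades can miss a dermal response. Average positive myeloid cells in five random fields per dermal layer, omitting epidermis and hair sheaths, and compare within mares.
4. Add vehicle-only mares if possible, as systemic effects may lift counts at saline sites.
5. Ascribe ulcers to the product only where they exceed those in prepared controls.

If the controls are ulcerated and the product looks no worse, tell the sponsor that epidermal safety remains unresolved, because an effect could be masked. For a repeat, consider gentle clipping and shave only at biopsy. That approach has not been validated, so pilot it.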